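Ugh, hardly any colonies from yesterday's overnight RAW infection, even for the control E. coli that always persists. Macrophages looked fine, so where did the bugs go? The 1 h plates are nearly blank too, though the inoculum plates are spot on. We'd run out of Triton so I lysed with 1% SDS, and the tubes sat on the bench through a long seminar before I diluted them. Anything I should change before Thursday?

They most likely died in the lysis tubes. E. coli tolerates some SDS, but a long sit in 1% is hard on bacteria already stressed by macrophages, especially with any leftover gentamicin. Nearly blank 1 h plates with a good inoculum fit that, assuming both time points got SDS. It also releases stringy DNA that traps bacteria and spoils dilutions. I wouldn't use these counts.

For Thursday, borrow some Triton X-100, wash the cells three times with PBS, and lyse in 0.1% for five to ten minutes. Pipette well, then dilute and plate straight away. If there's no Triton, use 0.1% sodium deoxycholate, or cold sterile water for 10 to 15 minutes with vigorous pipetting, checking that the cells have burst. Stick to one method throughout.

Beforehand, put a known number of control bacteria into PBS, 1% SDS and your replacement, and plate immediately and after a seminar's worth of waiting. A drop in SDS alone confirms it, although broth-grown bacteria may be tougher than those from cells. If Thursday's 1 h plates are still blank with gentle lysis, check the gentamicin dilution and washes, then check uptake under the microscope.

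If you get called away again, leave the cells unlysed in the incubator and note the actual harvest time.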